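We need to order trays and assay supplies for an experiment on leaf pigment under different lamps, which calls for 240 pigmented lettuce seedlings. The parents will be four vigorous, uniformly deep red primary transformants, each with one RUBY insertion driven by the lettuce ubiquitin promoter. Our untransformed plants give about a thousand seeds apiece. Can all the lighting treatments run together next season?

Each seed requires working pollen, which such plants apparently lack in quantity, however yellow it looks. Limited evidence suggests 0–50 selfed seeds each. Three quarters inherit RUBY, so expect at best 4 × 50 × 3/4 = 150 pigmented seedlings, rather than 3,000.

The ovules still function, so apply wild-type pollen from the first flower. Half those progeny inherit RUBY, meaning you need about 480 viable seeds, while crosses yield only tens per line. Count filled seed before ordering, and plan on more parents or a weaker cassette if pink leaves suffice.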